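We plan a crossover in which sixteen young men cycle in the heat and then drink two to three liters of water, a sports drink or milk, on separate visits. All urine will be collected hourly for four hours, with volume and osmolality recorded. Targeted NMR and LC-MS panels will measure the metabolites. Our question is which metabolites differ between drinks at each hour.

A table of concentrations divided straight away by osmolality could credit a drink with metabolic effects that are only differences in dilution. A reading that stays constant will look four times higher in urine with a quarter of the osmolality. We will therefore screen the raw data first.

1. We will compare measured osmolality between drinks at every hour. The bias disappears where the values match, and the drink assigned does not tell us where that will be.

2. We will dilute pooled urine in steps spanning the study's osmolalities and run it alongside water blanks. A sound analyte keeps a level concentration-to-osmolality ratio throughout.

3. We will inspect the weakest peaks in the study samples, using a signal-to-noise ratio of 10:1 as the LC-MS quantification limit. With this much water, roughly a third of the panel may prove unquantifiable.

4. As the main screen, we will plot log raw concentration against log osmolality, for all samples together and within each drink and hour. Slopes close to one support division. Slopes close to zero with little spread in concentration, which a few NMR metabolites can show, will be flagged.

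5. Our first attempt at a remedy will be to exclude analytes that are widely unreliable in dilute urine, or that both vary little and ignore osmolality. If a flagged analyte behaves properly in step 2, we will review its raw concentration and excretion before deciding, since a true increase can mask dilution.

6. Where only occasional values fall below the limit, we choose to retain them as measured. We will not divide imputed constants.

7. We will calculate excretion as concentration times urine volume and compare drinks over the same hours. Fewer differences reach significance on this measure, which does not refute the rest.

We will report osmolality-normalized comparisons only for analytes that pass, with excretion beside them.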